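Amyloid researchers tend to assume that any protein clusters eliminated by an inhibitor of fibril-driven assembly must have formed on fibrils. However, the inhibitor can also inactivate clusters that arose from free protein, giving them a false pedigree.

Membrane biochemists may call an enzyme electrically neutral if removing the voltage with valinomycin fails to accelerate it. Yet valinomycin can slow the enzyme itself. Both mistakes come from reading a reagent's label as a full account of its behavior.

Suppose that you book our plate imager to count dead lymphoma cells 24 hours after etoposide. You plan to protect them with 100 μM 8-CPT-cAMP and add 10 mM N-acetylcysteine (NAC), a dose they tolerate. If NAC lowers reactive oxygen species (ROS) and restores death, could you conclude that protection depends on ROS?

That inference also trusts a label, and any unlisted action would be counted as scavenging. Lost protection, like lost cluster activity, can have a second explanation. In B-cell precursor leukemia, NAC and 8-CPT-cAMP are jointly lethal without DNA damage. If your lymphoma behaves similarly, which needs testing, you could claim a dependence that doesn't exist. Lowered ROS wouldn't exclude this, and neither would tolerance of NAC alone.

We ask you to withhold the conclusion and plate vehicle, agonist, scavenger and both without etoposide. Clear excess killing by the pair disqualifies the scavenger, and cannot be subtracted away. We recommend starting with 100 μM ascorbate an hour before the agonist, putting it through that same test, and verifying that it lowers ROS.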